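When can a glow be trusted to identify its source? In the springs of jumping insects, blue fluorescence is often taken to mark the rubbery protein resilin. Ordinary cuticle shines blue too, so mapping resilin in thick specimens calls for a dye read at other wavelengths.

Tumor imaging with enzyme-activated probes meets a similar difficulty. Unreacted probe left on the tissue gives off some light, which is scored as enzyme activity unless its spectrum is separated out. In each case, one channel holds two contributors.

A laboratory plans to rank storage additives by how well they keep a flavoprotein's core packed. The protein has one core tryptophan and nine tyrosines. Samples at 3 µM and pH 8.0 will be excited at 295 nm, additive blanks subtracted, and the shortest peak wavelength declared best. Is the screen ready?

The ranking assumes a single contributor, yet a mixed band moves whenever its proportions change. The counterpart of cuticle or unreacted probe would be tyrosinate, which can form near pH 8 and emits at 340-345 nm. An additive that favoured it might be rejected for apparently loosening the core. This is only a suspicion, but blanks cannot test it.

The screen needs another control, because 295 nm light is not always specific to tryptophan. Measure a tryptophan-free variant in each additive at the same concentration, pH and settings. Proceed if emission is negligible. If not, follow the site with 7-azatryptophan, excited at 310 nm and detected near 380 nm, after verifying that the labelled protein remains active.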